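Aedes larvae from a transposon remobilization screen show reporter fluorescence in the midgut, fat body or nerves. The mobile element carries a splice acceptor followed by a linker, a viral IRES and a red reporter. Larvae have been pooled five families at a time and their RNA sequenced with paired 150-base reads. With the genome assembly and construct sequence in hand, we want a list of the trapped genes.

Start with how a read comes to exist. A host promoter drives transcription into the element, and splicing joins a host exon to a cassette acceptor. Number the cassette so that the first base after the designed acceptor is d and the reporter begins at s. If the first base actually retained is a, the message contains host sequence, then s − a cassette bases, then the reporter.

The map assumes a = d. Fluorescence, however, requires only a translatable reporter, so a cryptic acceptor can put a just short of s. A query taken from d is then absent from the message. A query beginning at s works in either case, which gives the procedure.

1. Take the reporter's first bases, extending the query until it matches neither the genome nor another fluorescent marker present.
2. Search the reads in both orientations, and keep pairs whose mate matches the reporter.
3. Orient each hit and compare it with the cassette, moving upstream from s. The last matching position estimates a, although a few bases may match both host and cassette by chance.
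4. Remove the reporter and the s − a retained bases. Map the remainder to the genome. Retained bases use up read length, which is why long reads help, while small pools give each family more coverage.
5. Check that a follows an AG in the cassette and that the host segment ends at a splice donor. Allow for unannotated untranslated exons far upstream of the coding region.
6. Confirm by genomic flanking PCR that the element lies downstream, correctly oriented.
7. Compare a among independent families, and inspect coverage along the cassette. Sparse IRES coverage supports bypass but does not measure its frequency, since length and RNA structure also affect counts.

If a lies beyond the IRES, do not assume that translation is independent of the host frame. Evidence for this bypass is narrow and its cause is unsettled, so let your junction reads establish a for your construct.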